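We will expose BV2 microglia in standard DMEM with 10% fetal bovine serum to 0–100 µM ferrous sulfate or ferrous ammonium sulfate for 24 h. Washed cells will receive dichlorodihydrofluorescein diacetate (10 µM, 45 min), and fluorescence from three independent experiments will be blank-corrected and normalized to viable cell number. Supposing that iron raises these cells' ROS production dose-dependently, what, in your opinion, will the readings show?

Let's follow the signal. The diacetate probe enters cells, esterases unmask it, and oxidation makes it fluorescent. Washing first removes most extracellular iron, limiting direct oxidation in the medium, while normalizing to viable cells keeps cell loss from hiding an increase.

Both salts bring sulfate, so could that be driving the response? DMEM already contains about 0.8 mM. At our top dose, ferrous sulfate adds 0.1 mM and ferrous ammonium sulfate adds 0.2 mM. Sulfate is effectively redox-inert here, and the cells would need to be extraordinarily sensitive to a rise of roughly 12 to 25% for it to matter. We can dismiss that. The accompanying 0.2 mM ammonium is also well below the millimolar levels that usually stress cells.

We might also ask whether intracellular iron promotes probe oxidation. It does, through peroxide-dependent chemistry, but that is largely the oxidant formation we want to detect. It means we should read fluorescence as an index of oxidative activity, without equating its fold change to a fold change in hydrogen peroxide. It shouldn't reverse the trend.

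Given our supposition, we should see corrected fluorescence per viable cell rise with iron concentration above the untreated control, with similar curves for both salts because each supplies one iron per formula unit. The lowest doses may differ little from control because serum binds some iron, and the curve needn't be linear. We can reasonably attribute the increase to iron.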